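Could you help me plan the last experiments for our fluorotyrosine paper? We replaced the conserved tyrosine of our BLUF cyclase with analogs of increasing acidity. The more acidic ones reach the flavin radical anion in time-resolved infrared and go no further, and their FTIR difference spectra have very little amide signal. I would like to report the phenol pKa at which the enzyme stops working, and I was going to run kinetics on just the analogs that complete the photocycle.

Put the stalled analogs into the kinetics too, or you may draw the boundary in the wrong place. One could be nearly as efficient as wild type. Continuous light can accumulate a long-lived state that single pulses barely produce, and your FTIR cannot rule this out because any conformation present in both light and dark cancels.

I would proceed in this order.

First, compare each analog's visible absorption in darkness and during prolonged illumination. Flag even partial red shifts as hints of activity, but drop no samples.

Next, measure all of them under constant light, linking pyrophosphate release to NADH loss at 340 nm. Fit the ATP dependence to v = kcat[E][S]/(KM + [S]). Give kcat and KM alongside efficiency, as the two can fall together.

Then compare unnormalized dark rates with wild type to look for a pseudo-lit population, and confirm your light rates in quenched samples developed after illumination.

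Finally, base the boundary on measured turnover and claim it only for this enzyme. Fluorination also alters reduction potential, and other BLUF proteins can tolerate different acidities.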